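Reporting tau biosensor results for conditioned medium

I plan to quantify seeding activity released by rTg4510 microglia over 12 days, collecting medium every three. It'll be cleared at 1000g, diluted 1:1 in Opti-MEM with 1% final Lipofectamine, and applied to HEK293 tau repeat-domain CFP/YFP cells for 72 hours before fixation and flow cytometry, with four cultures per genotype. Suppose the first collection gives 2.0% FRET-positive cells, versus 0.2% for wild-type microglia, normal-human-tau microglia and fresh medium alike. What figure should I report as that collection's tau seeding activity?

The FRET signal arises when CFP- and YFP-tagged tau repeat domains pack together inside a cell, so the percentage counts cells in which aggregation has been triggered. Without seeds, the medium should give about the same value as fresh medium, here 0.2%.

Inflammatory factors could conceivably trigger aggregation without seeds, and rTg4510 microglia may secrete more of them than either control. To explain the result, however, they would have to raise positivity tenfold. The reporter stays soluble unless nucleated, and cytokines provide no template. Both control microglial media also contain secreted factors from cells stressed by isolation, yet add nothing to the background. Tau seeds are much the likelier cause, and loss of signal after tau immunodepletion would confirm this.

Autofluorescent debris or dying cells could also enter the FRET gate, but clearing the medium and gating on intact, single, CFP/YFP-positive cells make this an unlikely source of so large an excess. A further limit is that a 1000g spin leaves small aggregates in suspension, so the first collection can include seeds from dying microglia or material carried through isolation. These would still be real seeds, so this affects claims about active secretion without changing the measured activity of the medium.

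The figure to report is 1.8 percentage points of FRET-positive cells above background, calculated as 2.0% minus 0.2%, with the raw values and the variation across the four cultures alongside. It describes medium collected over days 0 to 3, diluted 1:1 and assayed with Lipofectamine for 72 hours. It should not be doubled for dilution without a demonstrated linear response, and no deduction for cytokines is warranted. If integrated FRET density is preferred, multiply each sample's percentage of positive cells by their median FRET intensity before subtracting the background.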